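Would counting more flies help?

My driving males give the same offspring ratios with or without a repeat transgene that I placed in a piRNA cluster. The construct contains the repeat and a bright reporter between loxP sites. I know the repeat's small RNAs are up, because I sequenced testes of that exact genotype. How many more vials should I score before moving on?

Best answer: Spend those vials on a Cre cross. A reporter's strong promoter inside a cluster can hide an insert's effect despite increased small RNAs, and extra offspring cannot fix that. Recover reporter-negative chromosomes, remove Cre, check by PCR that only the reporter was lost, and repeat the assay alongside both original lines. Support for such interference is thin, so let that retest decide. Also increase the RNAs at their natural source. If you use Kipferl loss, first demonstrate with replicate libraries that it elevates them in testes of the genotype you score.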